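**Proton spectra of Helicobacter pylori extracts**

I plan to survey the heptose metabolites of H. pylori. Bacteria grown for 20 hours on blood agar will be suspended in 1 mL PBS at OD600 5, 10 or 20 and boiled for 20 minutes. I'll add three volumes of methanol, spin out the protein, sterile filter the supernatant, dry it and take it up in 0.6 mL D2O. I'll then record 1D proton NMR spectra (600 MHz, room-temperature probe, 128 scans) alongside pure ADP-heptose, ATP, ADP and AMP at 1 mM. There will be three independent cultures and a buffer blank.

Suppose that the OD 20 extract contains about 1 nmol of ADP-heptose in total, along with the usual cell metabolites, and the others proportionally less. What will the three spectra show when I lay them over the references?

I'll start with the concentration in the tube. One nanomole in 0.6 mL is about 1.7 µM, with roughly 0.8 and 0.4 µM in the other extracts. Even the best is 600 times weaker than the references. With a room-temperature probe and 128 scans, I'd roughly need 5 to 10 µM to see a clean one-proton multiplet, and more in a salty, crowded extract. Any breakdown during boiling widens that gap.

Could I use the sharper adenine singlets? Those, and the ribose anomeric signal, lie close to the equivalents in ATP, ADP, AMP and NAD, which together should be far more abundant. Small pH and salt shifts would make an overlay ambiguous. The diagnostic heptose anomeric proton is split and weak, while most other heptose protons lie in the crowded sugar region.

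So I expect three similar spectra of amino acids, organic acids and other abundant metabolites, scaling roughly 1:2:4, with no assignable ADP-heptose in any. Small peaks may match the adenine and ribose reference signals, but they will mainly be ordinary nucleotides. This would not show that heptose metabolites are absent. I'd switch to targeted LC-MS/MS with porous graphitic carbon or HILIC separation, spiking standard in before boiling to check recovery.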